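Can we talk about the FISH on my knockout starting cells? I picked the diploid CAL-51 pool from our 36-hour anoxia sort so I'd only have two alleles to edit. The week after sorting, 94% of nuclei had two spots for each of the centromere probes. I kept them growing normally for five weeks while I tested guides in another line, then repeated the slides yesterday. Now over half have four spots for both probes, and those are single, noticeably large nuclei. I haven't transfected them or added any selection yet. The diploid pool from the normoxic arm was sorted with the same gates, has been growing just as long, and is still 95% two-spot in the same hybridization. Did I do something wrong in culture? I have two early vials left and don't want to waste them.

I doubt you did anything wrong. Most likely the anoxia left some cells prone to genome doubling even though they were diploid at sorting, or a few tetraploids came through the gate and took over. Your normoxic control argues against culture or hybridization problems, and ordinary G2 cells wouldn't explain so many large four-spot nuclei.

Confirm it with DNA content flow against the normoxic pool, excluding doublets. Cycling tetraploids will give a 4N G1 peak and an 8N G2 peak. Also check the other 6% on your first slide. Four-spot nuclei there would make outgrowth plausible, although going from 6% to half in five weeks takes a real growth advantage, which new tetraploids usually lack. Verified diploid clones later turning tetraploid would show that doubling is ongoing.

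For the knockout, leave both vials frozen and use the normoxic pool or parental CAL-51. Check ploidy before transfection and in the final clones.

If you need the anoxia history, thaw one vial, freeze several more at the first opportunity, and re-sort the 2N peak. Edit promptly, clone, and recheck every two weeks, since re-sorting won't cure ongoing doubling. Freeze some of the drifted culture too, because delayed doubling after anoxia would be worth following up if it repeats.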